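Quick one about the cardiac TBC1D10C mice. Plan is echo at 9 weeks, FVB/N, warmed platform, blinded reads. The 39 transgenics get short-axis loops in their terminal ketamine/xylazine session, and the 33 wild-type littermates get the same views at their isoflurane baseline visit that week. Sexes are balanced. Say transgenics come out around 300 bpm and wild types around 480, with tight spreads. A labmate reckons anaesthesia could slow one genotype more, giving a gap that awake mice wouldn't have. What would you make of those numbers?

The labmate's concern is that the same anaesthetic might affect the two genotypes differently. That is possible, but it would take a very large genotype-specific sensitivity to produce a 180 bpm gap, and there is a much more direct explanation. The groups are not receiving the same anaesthetic: every transgenic gets ketamine/xylazine, and every wild type gets isoflurane.

Xylazine is an alpha-2 agonist that reduces sympathetic drive and increases vagal influence on the heart. Ordinary mice under ketamine/xylazine commonly run at roughly 250–350 bpm, whereas those under light isoflurane usually hold roughly 450–550 bpm. The proposed values of 300 and 480 are therefore just what two groups of wild types could give. The drug difference is large enough to account for the entire gap.

Warming, balanced sexes and blinded reads cannot remove this effect. Tight spreads and large groups would only show that it is measured precisely, and statistical adjustment cannot separate genotype from anaesthetic when the two coincide completely. The problem extends to the other echo measurements, because heart rate, loading and the drugs themselves alter chamber dimensions and fractional shortening.

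Those numbers would most likely reflect ketamine/xylazine versus isoflurane, and would neither establish nor exclude an effect of TBC1D10C. The simplest fix is to image the transgenics under the same isoflurane protocol before their terminal session, interleaved with their littermates and at matched depth, temperature and time after induction. If a gap persists, the labmate's question becomes the relevant one, and telemetry or conscious ECG in both genotypes would show whether it exists in awake mice.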